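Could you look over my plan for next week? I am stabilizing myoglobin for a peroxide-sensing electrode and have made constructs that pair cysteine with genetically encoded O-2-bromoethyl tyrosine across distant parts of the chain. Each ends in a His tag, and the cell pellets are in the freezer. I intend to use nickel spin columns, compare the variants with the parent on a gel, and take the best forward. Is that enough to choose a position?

The bands on such a gel arise from where the electrophile reacts. A long-range link within one chain usually makes it migrate faster, an unreacted chain runs with the parent, and links between chains give heavier species.

Those heavier species can mislead when chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine is combined with a His tag and nickel purification, because even good sites may then oligomerize. Such proteins are best made untagged and purified by ion exchange. Your electrophile is O-2-bromoethyl tyrosine, which is less reactive and works with His tags, so use the pellets you have.

1. Bind the cleared lysates to the nickel columns, wash, and elute with imidazole. Your C-terminal tag usefully excludes chains that stopped at the amber codon.
2. Exchange into your working buffer and run each variant next to the parent.
3. Estimate the stapled share by densitometry, and confirm closure by intact mass.
4. Measure melting temperature, heme retention and peroxide response.

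Let the last step decide, since complete stapling guarantees neither stability nor activity.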